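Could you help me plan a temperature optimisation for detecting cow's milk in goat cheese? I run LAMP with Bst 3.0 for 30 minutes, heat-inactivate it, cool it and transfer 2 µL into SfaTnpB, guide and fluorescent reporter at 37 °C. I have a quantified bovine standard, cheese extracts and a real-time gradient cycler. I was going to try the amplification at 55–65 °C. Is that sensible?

Yes, use that range. Unusually cool LAMP is called for when a moderately heat-tolerant nuclease sits in the amplification mix and has to endure the same incubation. Your SfaTnpB meets the product only after cooling and works at 37 °C, so you can optimise amplification in the ordinary way.

1. Prepare LAMP at the supplier's recommended primer and polymerase concentrations. Include an intercalating dye for the screening runs.

2. Run 55, 57, 59, 61, 63 and 65 °C in triplicate with about 1,000 bovine target copies. Put no-template and goat-only controls at every temperature.

3. Record the time to threshold. Shortlist two or three settings that amplify quickly and reproducibly, with the widest gap before any control rises. If 65 °C leads, try a little higher within the polymerase's stated range. Melt curves or a gel can help you check the products.

4. At the shortlisted settings, amplify a replicated dilution series down to a few copies per microlitre in a background of goat DNA. Keep your 30-minute incubation, and omit the dye if it overlaps the reporter channel.

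5. Inactivate, cool and transfer as you do now. Read reporter fluorescence after a fixed time at 37 °C, including a known amplicon to show that the detection mix works. Carry the negative controls through both stages.

6. Choose the amplification temperature that consistently detects the least bovine DNA while the negatives stay at baseline. If two tie, take the faster one.

7. Confirm with real cheeses, including pure goat, sheep and buffalo products and known mixtures, against an established qPCR. Spike a portion of each negative extract with bovine standard to reveal inhibition from the cheese.

Your main practical risk is carryover, because you open tubes full of amplicon. Make the transfers away from the setup bench, with separate pipettes and filter tips.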